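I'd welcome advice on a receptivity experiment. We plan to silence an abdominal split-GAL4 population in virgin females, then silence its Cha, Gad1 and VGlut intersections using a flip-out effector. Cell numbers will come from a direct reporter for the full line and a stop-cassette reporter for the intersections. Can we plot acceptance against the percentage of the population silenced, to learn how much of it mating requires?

Your full line and your intersections are counted with different reporters in different females, so that percentage axis assumes a nesting you haven't verified. Such counts can disagree badly: in one abdominal line, the female intersections together approach double the parent. An intersection could therefore be silencing neurons outside your counted population. Compare your three-way sum with the parent, remembering that small counts don't establish membership. Plot acceptance against each genotype's absolute labelled count, with spread and animal numbers, and treat the genotypes as separate manipulations with no percentage threshold.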